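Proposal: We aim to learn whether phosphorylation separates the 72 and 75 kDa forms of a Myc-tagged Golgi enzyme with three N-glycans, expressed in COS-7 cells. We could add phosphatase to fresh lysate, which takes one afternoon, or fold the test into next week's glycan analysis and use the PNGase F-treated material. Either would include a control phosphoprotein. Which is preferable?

Review: The options differ in whether a second modification is still present when you probe the first. Leaving it on risks a false negative, possibly because it disguises a small shift, or because it or the folded protein bars the enzyme's way.

In fresh lysate, those three glycans could leave you with an unmoved doublet and a convincing control, and you would dismiss phosphorylation without having properly tested it.

Take the second option. Although the evidence comes from a single protein, a doublet that neither enzyme closes alone can close with both. Give four aliquots the same denaturation and incubations, with protease inhibitors but no phosphatase inhibitors: mock, phosphatase, PNGase F, and PNGase F then phosphatase. Use a gel that resolves the smaller, deglycosylated forms, and judge phosphorylation by whether the gap in the third lane disappears in the fourth.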